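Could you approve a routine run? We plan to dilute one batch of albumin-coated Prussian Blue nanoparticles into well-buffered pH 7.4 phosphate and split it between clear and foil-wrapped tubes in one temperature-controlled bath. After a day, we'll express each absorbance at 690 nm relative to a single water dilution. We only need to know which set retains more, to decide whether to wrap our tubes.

You are treating a whole signal change as one process, which exaggerates that process if another contributes. Electrophysiologists risk this when they take the largest current in a recording as a brief resurgent sodium current, although a separate slow current also flows. Your second contributor is pH: leaving water for 7.4 reversibly blue-shifts the band and takes about a fifth off its height. An absolute percentage intact would therefore need a freshly mixed buffer reference.

To upset a ranking, however, that step would have to differ between the sets. Yours come from one suspension at one pH and share a denominator, so both are scaled equally and their order stands. Run it as written, compare the replicate tubes, and use foil if the wrapped set reads reliably higher.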